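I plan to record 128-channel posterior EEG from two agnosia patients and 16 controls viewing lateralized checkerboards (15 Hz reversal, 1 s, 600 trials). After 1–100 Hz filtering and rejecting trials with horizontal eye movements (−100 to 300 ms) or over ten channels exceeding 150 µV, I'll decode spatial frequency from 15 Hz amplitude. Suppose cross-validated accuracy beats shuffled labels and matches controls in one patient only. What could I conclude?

You could conclude that one patient's visual cortex still produces responses that distinguish the spatial frequencies, about as decodably as in controls. That patient's agnosia is therefore unlikely to stem from a gross loss of this early visual information. You would not have shown the same preservation in the other patient.

With a broad filter and fairly lenient rejection, some eye and muscle activity will survive, so it is reasonable to ask whether the classifier could be using it. To do so, it would need artifacts that appear at 15 Hz and differ consistently between spatial frequencies. Drifts and gaze shifts put most of their power at a few hertz and below, and they are largest at the front of the head. Neck muscle activity does reach posterior electrodes and extends down to 15 Hz, but it is broadband, mostly stronger at higher frequencies, and has little reason to track check size. Meanwhile, reversing checkerboards drive a strong occipital response concentrated at the reversal rate, and its amplitude depends on check size. Leftover artifacts should mainly add noise and lower accuracy, so they are an unlikely explanation for control-level decoding across 600 trials.

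The two patients' results carry different weight. Successful decoding shows that the information is present, although it doesn't establish that the patient uses it normally in perception. Weaker decoding could reflect impaired early processing, but also a noisier recording or a lesion that changes how the signal reaches the scalp. Compare each patient with the 16 controls using a single-case test, such as Crawford and Howell's, and report the 15 Hz signal-to-noise ratio alongside accuracy. If the second patient falls below the control range with comparable noise, that would suggest the two differ in their early visual responses.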